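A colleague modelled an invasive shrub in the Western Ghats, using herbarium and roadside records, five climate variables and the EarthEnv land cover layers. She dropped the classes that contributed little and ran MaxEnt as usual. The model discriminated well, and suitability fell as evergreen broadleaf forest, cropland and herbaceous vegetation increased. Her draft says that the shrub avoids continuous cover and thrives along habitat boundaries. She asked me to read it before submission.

The sentence about boundaries should wait. It treats EarthEnv values as percentages of ground covered, but they come from merging several classified maps and also record how well those maps agree. Where the maps conflict, the score is divided among classes. A shrub recorded in such places will seem to dislike forest, farmland and grassland all at once.

I would ask for the following revisions.

First, list the direction of every important land cover response in one table, including any other species modelled. Declines in contrasting classes, with no class rising, are the warning sign.

Second, and most important, calculate certainty in each pixel as its largest class score, C = max(p1, ..., pK). Leave out open water, but restore the land classes she dropped. Put this map beside the suitability map, and compare C at her records with C at background points. The background is the yardstick, since no accepted threshold exists. The steep, cloudy escarpment deserves particular attention because source maps are often weaker in such terrain.

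Third, if suitable sites have low C, replace the claim with: "Predicted suitability peaked where land cover was uncertain, which could reflect mosaics, vegetation that fits no class, or mapping error." Choosing among these requires field observations or independent, finer imagery. A Shannon index from the same layers would not help, since conflict among maps also raises it.

Finally, fit a climate-only model and another with canopy structure or productivity replacing land cover. Report predicted area and map overlap alongside AUC, because equally good scores can accompany different maps. The replacements are not guaranteed to do better, and neither good discrimination nor a large variable contribution establishes that a layer describes habitat.

The shrub may really favour edges. The size of this bias has not been established on the ground, so inspecting her own sites is the way to find out.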